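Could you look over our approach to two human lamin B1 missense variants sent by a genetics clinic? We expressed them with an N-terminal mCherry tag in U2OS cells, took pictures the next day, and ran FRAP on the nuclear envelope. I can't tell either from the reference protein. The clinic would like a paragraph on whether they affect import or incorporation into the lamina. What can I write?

For now, write: "No difference was detected in the farnesylated protein, but membrane anchoring could conceal a defect." Lamin B1 keeps its farnesyl group, which can both place a poorly assembling variant at the envelope and slow its exchange. Your two assays share that blind spot.

To say more, you need six constructs: the reference and both variants, each with an intact CaaX motif and with its cysteine replaced by serine. Express them at similar levels in U2OS cells. Judge unanchored variants against the unanchored reference, since losing the lipid weakens rim targeting by itself.

Score localization in about 200 cells per construct at 24 and 48 hours. Repeat FRAP, keeping rim, nucleoplasmic and cytoplasmic measurements separate. If a variant is more mobile or more cytoplasmic than its reference only when unanchored, the lipid was probably compensating.

This masking is known from one fly mutant, so your comparison will be the check for human B1. Endogenous lamins could still hide a defect, so also test assembly with purified protein.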